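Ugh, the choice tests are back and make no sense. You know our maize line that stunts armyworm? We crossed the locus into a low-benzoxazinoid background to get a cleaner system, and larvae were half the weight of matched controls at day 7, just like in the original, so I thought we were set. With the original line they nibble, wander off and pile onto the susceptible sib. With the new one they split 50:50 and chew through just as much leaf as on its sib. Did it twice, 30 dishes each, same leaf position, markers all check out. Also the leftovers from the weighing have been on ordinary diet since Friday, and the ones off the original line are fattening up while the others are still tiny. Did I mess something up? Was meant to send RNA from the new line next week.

I doubt you messed up. The two lines probably make larvae small for different reasons, which matching weights can hide when you change background. The original deters feeding, so they go hungry and recover on diet. The new one gets eaten normally and leaves lasting stunting, which suggests toxicity or gut damage.

Most likely the deterrence needs benzoxazinoids, and removing them exposed a second effect of the locus that larvae previously ate too little to suffer. Alternatively, the locus interacts with something else in the new background to produce a different defense.

To separate these, restore benzoxazinoids by feeding DIMBOA to cut leaves of the new line and its sib, aiming for original levels and including solvent controls. Avoidance returning only with the locus supports the first explanation. Also measure intake, frass and weight gain over 48 hours without choice, using about 30 size-matched larvae on each line and each sib. Add larvae rationed on sib leaf to match intake on the original. If they grow and recover alike, hunger explains the original, while poor growth per amount eaten would confirm a post-ingestive effect in the new line.

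I wouldn't send the new line's RNA as a stand-in for the original, since you could be profiling a different defense. Send both with their sibs, infested and uninfested, four replicates each, or freeze tissue and wait. Keep weighing those leftovers through pupation to distinguish slow recovery from permanent damage. Judge recovery by relative growth rate against larvae moved to diet from each line's own sib, because a larva can be growing normally again and still be small.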